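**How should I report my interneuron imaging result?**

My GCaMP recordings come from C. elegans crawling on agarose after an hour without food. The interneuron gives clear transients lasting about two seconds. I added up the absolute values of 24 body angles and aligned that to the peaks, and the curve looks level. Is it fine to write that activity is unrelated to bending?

**Best answer:** Split each posture into undulation and turning before writing that. One often strengthens while the other weakens, which can flatten your curve.

Run PCA on pooled wild-type angles, turns included. Each frame's reconstruction from the first two components is its undulation, u, and the full residual is its turning, r. Average Σ|uᵢ| and Σ|rᵢ| separately around peaks in forward runs, comparing windows of one to two seconds. Opposite shifts mean activity accompanies a change in the kind of bending. If both are level too, report that you detected no change.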